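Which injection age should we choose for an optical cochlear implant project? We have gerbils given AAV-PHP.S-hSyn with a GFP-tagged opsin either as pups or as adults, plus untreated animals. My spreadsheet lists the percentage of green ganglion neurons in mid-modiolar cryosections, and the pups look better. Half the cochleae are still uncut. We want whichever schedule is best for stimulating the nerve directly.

**Best answer:** Percentages like yours come from counting surviving neurons in a plane that barely samples the inner hair cell (IHC) row. They therefore omit another possible target for your light. hSyn does not keep this vector out of IHCs: most may express it after pup injections, and adult delivery can label many too.

Before choosing, section the remaining ears at 220 µm, at right angles to the modiolus. Each turn should then provide a run of IHCs with its own neurons. Label GFP, calretinin and parvalbumin, clear, and image confocally. Measure total and positive densities, per 100 µm for IHCs and per volume for neurons. Use the mean of non-neural background plus two standard deviations as the IHC cutoff.

Compare schedules on IHC labelling and on neuronal yield, meaning positive density divided by untreated density. Neonatal injection can cost over half the neurons, which your percentages hide. These expectations have a narrow evidence base, so rely on your counts. If IHCs carry opsin, compare light responses with those from ears whose IHCs were ablated with kanamycin.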